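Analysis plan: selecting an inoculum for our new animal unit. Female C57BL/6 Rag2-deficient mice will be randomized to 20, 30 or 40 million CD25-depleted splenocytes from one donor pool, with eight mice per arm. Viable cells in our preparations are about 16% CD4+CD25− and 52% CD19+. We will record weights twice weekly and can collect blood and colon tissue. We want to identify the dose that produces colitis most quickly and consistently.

We will treat dose as categorical, because a trend test would assume that more cells cannot mean less disease. Multiplying each total by 0.16 gives 3.2, 4.8 and 6.4 million CD4+CD25− cells. Every arm also receives over 10 million B cells, and we will stain the inoculum for residual CD25−Foxp3+ cells. With both present, the largest CD4 pool may regenerate enough regulatory T cells to prevent colitis, although all arms share the same composition.

We consequently expect disease at 20 million and possible protection at 40 million. We make no prediction for 30 million, since the threshold is poorly defined and may depend on our microbiota.

The primary outcome will be blinded colon histology on day 28, with each higher dose compared against 20 million. Mice euthanized earlier will be scored and reported. Time to endpoint is unsuitable because protected animals may never reach it.

Weight and Foxp3+ frequency among blood CD4 cells on days 14 and 28 will be secondary, as neither proves protection. We will adopt 20 million unless histology favors another dose.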